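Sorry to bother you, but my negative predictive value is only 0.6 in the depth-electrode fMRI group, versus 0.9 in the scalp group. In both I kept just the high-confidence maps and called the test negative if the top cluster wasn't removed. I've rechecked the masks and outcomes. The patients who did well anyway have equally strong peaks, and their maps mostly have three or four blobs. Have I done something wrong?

Probably not. My best bet is that your negatives mix patients who had no cluster removed with patients who had a weaker one removed. Depth electrodes suppress nearby signal, out to nearly 2 cm at 3 T, which can fragment or demote the important activation. The surgeon may have removed the important blob and left the tallest. Scalp recordings lack this problem.

For every test-negative patient, list each cluster's distance to the cavity. Call the test negative only if no significant cluster was resected. If a weaker cluster or just the edge of the top one was, call it indeterminate, however dominant the spared peak. This may not hold everywhere, so check whether those who did well fall in that group, whether their resected blobs lie near electrodes, and whether the split survives other thresholds. Include the poor outcomes in this check, because more blobs also mean more chance overlaps.

Check too that your definition of high confidence requires the top peak to stand clear of the runner-up. With closely matched blobs, which one ranks first can be close to chance, so those maps are indeterminate as well.

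Next, ask which discharge was modelled. Depth contacts pick up secondary spike populations that never reach the scalp and may not need removing. Spiking contacts outside the seizure onset zone point to this, and the fix is to have someone blind to outcome select the most relevant discharge type.

If the right contacts were used but there is no activation near them, look at the raw functional images. Dropout can hide the local response entirely and leave only remote blobs, making the map indeterminate. Also look for top clusters within about 10 mm of the cavity or in disconnected tissue, which may have been effectively treated.

Before changing anything, put exact confidence intervals on both values and compare them with Fisher's exact test. With 20 or fewer negatives per group, 0.6 versus 0.9 could be chance. Compare overall success rates too, since this predictive value falls when more patients do well.

Keep 0.6 as your primary result and label any new rule exploratory. A scalp rule that transfers poorly is worth reporting.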